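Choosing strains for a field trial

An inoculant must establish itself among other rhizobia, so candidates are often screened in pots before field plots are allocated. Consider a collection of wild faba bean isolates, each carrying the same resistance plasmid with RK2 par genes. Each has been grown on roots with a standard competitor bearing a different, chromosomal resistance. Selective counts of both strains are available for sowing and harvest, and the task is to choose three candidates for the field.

A shortlist drawn directly from these counts may discard the best coloniser. A sizeable minority of wild isolates shed even par-stabilised plasmids, and cells without the plasmid go uncounted. With separately marked competitors, the apparent index is the true index multiplied by the retained fraction, r. Half retention therefore halves a candidate's score.

Before ranking, grow every candidate alone without antibiotic, both for about 20 generations in culture and on plants until harvest. Plate nonselectively and patch at least 100 colonies onto antibiotic. The resistant fraction from plants is the relevant r, and a value near 100% requires no correction.

For unstable candidates, identify sensitive colonies from the mixtures by strain-specific PCR. Failing that, divide resistant counts by r as an approximation. Rank by [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the corrected harvest and sowing shares, and cross-check against nodule occupancy. A badly affected candidate should be retested with a chromosomal marker, validated against its parent, before it is accepted or rejected, since it may be both unstable and weak.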